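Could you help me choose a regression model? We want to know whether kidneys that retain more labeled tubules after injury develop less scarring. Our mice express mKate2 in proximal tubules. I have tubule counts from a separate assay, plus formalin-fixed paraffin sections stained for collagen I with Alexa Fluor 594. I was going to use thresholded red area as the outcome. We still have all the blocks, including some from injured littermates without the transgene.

Start by imaging a transgenic section that has only been dewaxed, rehydrated and mounted with DAPI. Compare it with an identically prepared injured, nontransgenic kidney, holding exposure and display constant. Matching the injury matters because damage alters autofluorescence.

Extra red in the tubules means native mKate2 has survived processing. It can do so in airway tissue without retrieval or antibodies. Kidney is plausible but needs this check. Its spectrum is close to that of Alexa Fluor 594, so your outcome would include the very tubules you use as the predictor. That could hide or reverse the relationship, whichever model you fit.

If the tubules glow, recut and detect collagen with Alexa Fluor 647, exciting near 640 nm. Verify the stain on nontransgenic kidney, then choose a cutoff that retains collagen while leaving the DAPI-only transgenic section essentially blank in that channel. A stricter cutoff on your old images cannot separate equally bright signals.

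Then plot the new collagen fraction against tubule count, one point per mouse, and choose your model.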